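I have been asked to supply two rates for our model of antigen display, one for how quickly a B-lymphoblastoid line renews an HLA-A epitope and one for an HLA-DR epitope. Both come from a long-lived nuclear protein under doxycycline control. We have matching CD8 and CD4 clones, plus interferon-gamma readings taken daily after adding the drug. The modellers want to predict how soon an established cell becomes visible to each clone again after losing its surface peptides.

These cells began without a stock of protein. Class II draws slowly on that stock, so the induction curve can include days of accumulation, and the model would inherit that delay.

I need cells that already present steadily, with their surface epitopes erased. Class II may withstand a brief acid wash, but 20 minutes on ice can clear recognition of both classes while sparing the cells.

After a PBS wash, I will give that exposure in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, neutralise with excess medium, wash repeatedly and reculture with doxycycline. I will sample treated and untreated cultures immediately, through day one and for several days. Each sample gets 10 minutes in 1% paraformaldehyde, 10 minutes in 0.2 M glycine and a wash, which prevents recovery during the assay.

The modellers should fit (stripped − background)/(unstripped − background), using antigen-negative cells as background. First I must confirm a near-zero start, good viability, responses below saturation and stimulation by peptide-pulsed stripped cells. The rates will describe recognition rather than molecule counts.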